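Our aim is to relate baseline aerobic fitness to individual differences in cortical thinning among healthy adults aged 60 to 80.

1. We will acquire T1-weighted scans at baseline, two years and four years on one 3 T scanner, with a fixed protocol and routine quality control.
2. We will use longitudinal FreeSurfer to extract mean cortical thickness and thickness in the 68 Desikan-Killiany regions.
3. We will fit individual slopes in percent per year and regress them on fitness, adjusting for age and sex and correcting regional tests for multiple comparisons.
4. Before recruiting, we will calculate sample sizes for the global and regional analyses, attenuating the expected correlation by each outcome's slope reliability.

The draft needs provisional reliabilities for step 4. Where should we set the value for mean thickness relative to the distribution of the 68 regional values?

Mean thickness averages over the whole cortex, so my first inclination is to put its reliability near the top of the regional values. That expectation comes from averaging measurements that share one signal and have independent errors. I doubt either condition holds well for thinning over four years.

All 68 regions come from the same image. Slight motion, head position, hydration and changes in gray and white matter contrast can shift estimated boundaries across much of the cortex together, and that error survives averaging. One scanner and a fixed protocol remove differences between sites and sequences, while longitudinal FreeSurfer reduces processing noise. Neither removes what was peculiar to that day's scan.

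The signal also needs care. Thickness at a single visit is reliable largely because people differ substantially in it. Here the signal is how much healthy people differ in their rate of thinning, which is small. With scans at zero, two and four years, the slope's error variance is one eighth of the single-scan error variance. An illustrative scan error of 1 percent thus gives a slope error of about 0.35 percent per year, plausibly as large as the true spread in rates.

Averaging does cancel local noise, but it also cancels real individual differences in where the cortex thins. The mean gains reliability only to the extent that true change is more widely shared across regions than error is, and nothing in the outline establishes that. I would expect it to beat small, difficult regions such as the frontal pole. It could easily trail large parcels whose local noise is already mostly averaged out, or temporal regions where older adults differ more in their decline. Expressing slopes as percentages scales signal and error together, so it changes little.

I would set the provisional reliability for mean thickness at about the median of the 68 regional slope reliabilities. I am fairly sure that assuming a value near the top would risk underpowering the global analysis, but less sure of its exact rank, so I would also report the sample size needed if it falls at the lower quartile.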